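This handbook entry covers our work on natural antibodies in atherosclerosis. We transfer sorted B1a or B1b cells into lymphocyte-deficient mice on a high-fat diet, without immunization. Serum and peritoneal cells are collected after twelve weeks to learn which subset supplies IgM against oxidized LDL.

Comparing injection groups is standard, but B1a recipients may also harbor B1b cells by harvest, obscuring a difference.

1. Gate B1 cells before splitting by CD5, so neither subset is missed.
2. Multiply each subset's live-cell fraction by that animal's live lavage count, because B cell totals hide mixtures.
3. Plot specific IgM against both counts separately, within groups, to see which it follows.
4. Trust the group comparison if phenotypes held, since the labels then remain accurate.

Experience elsewhere is mixed and may not extend to natural antibodies, so check every cohort.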